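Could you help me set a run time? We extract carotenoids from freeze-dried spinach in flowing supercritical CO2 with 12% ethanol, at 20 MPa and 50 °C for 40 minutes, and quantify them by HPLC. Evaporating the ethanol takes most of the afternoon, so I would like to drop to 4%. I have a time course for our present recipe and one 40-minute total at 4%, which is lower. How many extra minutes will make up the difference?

The usual calculation assumes the same final yield reached more slowly, but less ethanol can lower the plateau itself. Evidence is mixed: some weaker conditions stall, while others nearly catch up, so test your spinach.

Collect timed fractions at both ethanol levels for at least 80 minutes. Fit cumulative yield per gram to Y = A × (1 − exp(−kF)), where F is solvent used per gram, giving each recipe its own plateau A and rate constant k. Read the extra time from the 4% curve. If it flattens below your target, restore some ethanol.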